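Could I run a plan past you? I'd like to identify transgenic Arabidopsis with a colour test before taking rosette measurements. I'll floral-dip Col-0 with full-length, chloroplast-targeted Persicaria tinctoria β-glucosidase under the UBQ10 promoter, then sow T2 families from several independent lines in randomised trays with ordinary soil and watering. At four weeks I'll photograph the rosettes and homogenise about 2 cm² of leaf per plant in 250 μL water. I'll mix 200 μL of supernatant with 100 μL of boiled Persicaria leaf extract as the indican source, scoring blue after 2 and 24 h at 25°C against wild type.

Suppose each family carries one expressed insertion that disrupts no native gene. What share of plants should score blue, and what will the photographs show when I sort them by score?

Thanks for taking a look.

A selfed T1 plant with one insertion gives T2 offspring in a 1:2:1 ratio, and one expressed copy should supply ample enzyme for a colour test.

The failure that a wild-type colour control could not reveal is the marker itself altering growth. A plastid β-glucosidase could release hormones from their glucosides, so that sorting by colour also sorted by size. That would require appreciable activity on those conjugates, access to them, and enough release to overcome normal hormone regulation. This enzyme naturally resides in chloroplasts and favours indican, which Arabidopsis does not accumulate, while most stored glucosides are in the vacuole. A visible effect is therefore unlikely, as is a meaningful burden from UBQ10-driven expression.

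Misclassification is the other possibility. Boiling inactivates the Persicaria enzyme while leaving usable indican, and any background from Arabidopsis glucosidases would appear in the wild-type tubes. It should be slight beside the transgenic signal.

About three quarters of each family should score blue, most by 2 hours and weaker expressers by 24 hours, with no reliable distinction between hemizygotes and homozygotes. The photographs should show overlapping rosette sizes and similar shape and colour in blue and non-blue siblings, with no consistent difference across lines.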